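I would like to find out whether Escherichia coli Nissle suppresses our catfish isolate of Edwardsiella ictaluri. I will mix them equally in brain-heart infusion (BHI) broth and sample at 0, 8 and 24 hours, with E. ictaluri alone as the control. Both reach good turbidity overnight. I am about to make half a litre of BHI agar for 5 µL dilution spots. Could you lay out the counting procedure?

The most useful change is to put **bovine liver catalase at 100 U/mL into all your counting plates**. Despite thriving in broth, E. ictaluri can grow as patches on ordinary BHI agar, and catalase restores discrete colonies. Peroxide in the agar is the suspected reason. Since E. coli makes its own catalase, it could help neighbouring cells in the mixed spots, leaving your control undercounted and masking suppression.

1. Work out the enzyme mass. Your 500 mL needs 50,000 U, which is 25 mg of a 2,000 U/mg lot.
2. Autoclave the agar and let it fall to 45–50 °C so that the enzyme survives. Add the freshly dissolved, filter-sterilized catalase, mix gently and pour without delay. Store the plates chilled and away from light.
3. Run pure E. ictaluri dilutions on these and on a few unsupplemented plates. The remedy is known from a single strain without dose testing, and equal counts of well-spaced colonies would mean yours can do without it.
4. Expect about a tenth as many colonies at each step. If catalase plates show patches followed by nothing, see whether the enzyme fizzes in hydrogen peroxide, then pour again.
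5. Plate each species separately. E. ictaluri has been recognized on this agar by its yellowish colonies, but confirm that with your pair. If Nissle looks similar or overruns the spots, add a selective agent alongside catalase and measure recovery against nonselective catalase agar.
6. Set up at least three cultures per condition. At each time point, spot tenfold dilutions of mixtures and controls on the same batch.
7. Incubate at 30 °C overnight, recheck at 48 hours, and adopt a reading time when numbers are steady.
8. Count individual colonies, multiply the mean per spot by the dilution factor, and divide by 0.005 mL. Compare log CFU/mL between mixtures and controls at each time.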